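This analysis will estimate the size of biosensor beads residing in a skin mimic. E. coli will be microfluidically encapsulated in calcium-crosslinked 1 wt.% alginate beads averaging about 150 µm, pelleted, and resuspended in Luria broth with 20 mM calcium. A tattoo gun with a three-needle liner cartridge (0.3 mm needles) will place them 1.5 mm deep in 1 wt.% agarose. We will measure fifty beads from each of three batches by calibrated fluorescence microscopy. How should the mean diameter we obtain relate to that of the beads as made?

The mean diameter should be close to that of the beads as made, about 150 µm. Rupture during delivery would lower it, but that would require many beads to be crushed or cut. Tattoo needles are solid pins that carry liquid along their surfaces into a puncture, so the beads are not forced through a narrow bore. Each bead is half the width of one needle, and the soft agarose yields around it. Calcium alginate recovers from brief, moderate deformation, while the 20 mM calcium maintains its crosslinks during delivery. An occasional damaged bead will barely shift the average. We will report the mean and standard deviation of the three batch means.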